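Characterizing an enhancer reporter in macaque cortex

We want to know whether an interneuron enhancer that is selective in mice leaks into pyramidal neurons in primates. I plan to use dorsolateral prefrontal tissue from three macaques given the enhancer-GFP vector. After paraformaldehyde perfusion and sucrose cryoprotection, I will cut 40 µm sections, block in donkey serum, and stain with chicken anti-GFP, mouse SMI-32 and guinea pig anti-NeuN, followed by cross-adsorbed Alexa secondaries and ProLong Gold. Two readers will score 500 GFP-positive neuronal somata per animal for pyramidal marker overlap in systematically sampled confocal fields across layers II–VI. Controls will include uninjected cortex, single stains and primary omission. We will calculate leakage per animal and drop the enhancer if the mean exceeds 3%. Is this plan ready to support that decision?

The costly outcome I can picture is an enhancer that passes the 3% limit with clean controls and later proves leaky. For that to happen, GFP-positive pyramidal cells would have to be overlooked or scored as something else.

Could the imaging mislead me? Macaque cortex accumulates lipofuscin, but uninjected tissue and primary omission should reveal it, and single stains cover bleed-through. The three primary hosts are distinct and the secondaries are cross-adsorbed, so cross-reaction seems unlikely. Counting depth is also reasonable, since 3% corresponds to 15 cells per animal, enough to recognize substantial leakage.

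What troubles me is the meaning of an SMI-32-negative cell. The antibody recognizes nonphosphorylated neurofilament, which is abundant in only a subset of pyramidal neurons, especially large ones in deep layer III and layer V. Many smaller pyramidal cells, particularly in layer II and upper layer III, stain weakly or not at all. NeuN puts those cells in the denominator but cannot identify them as excitatory. Every control would pass, because the antibody would be staining exactly what it should.

As a rough illustration, if SMI-32 detected a third of the leaking cells, true leakage of 6% would read as 2%. I could not apply a correction factor, because the enhancer might favor particular layers or subtypes. Some interneurons can also stain with SMI-32, so the result would not even be a strict lower bound.

I am confident that the plan as written risks passing a leaky enhancer, so I would make one change before using it for this decision. Replace SMI-32 with in situ hybridization for the broadly expressed excitatory transcript SLC17A7, combined with GFP and NeuN immunostaining, after confirming in the uninjected cortex that it labels nearly all GAD1-negative neurons across layers and through the counted depth. The sampling, per-animal calculation and 3% rule can then stay.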